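A gel dome with few organoids looks like a failed culture, but with pheochromocytoma, an adrenal tumour, that can be the wrong call. Cells crawl out of the gel and form organoids on the surrounding plastic. Harvest only the dome and you leave part of your yield behind.

Now take bacteria on seedling roots. Some Bacillus strains build thick, clumpy films that shear away when you rinse the root before counting. Strains that grow dispersed lose less, so an excellent coloniser can rank as mediocre.

In both cases, routine handling discards some of the very thing being counted, and samples needn't lose equal shares.

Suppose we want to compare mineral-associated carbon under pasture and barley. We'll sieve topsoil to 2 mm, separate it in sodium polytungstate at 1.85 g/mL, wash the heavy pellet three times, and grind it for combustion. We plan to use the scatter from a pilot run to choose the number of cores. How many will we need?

Before counting cores, notice that something gets poured away between sampling and measurement. Whenever the target can travel with the waste, totals fall, and replication only makes the wrong answer more precise.

Our pellet is the root, and its organic matter is the film. The separation loads the soil with sodium. Washing then lowers the salt concentration and raises the pH, which probably disperses particles and dissolves organic matter. Richer soils tend to lose more, so if the pasture holds more carbon, we may understate its advantage.

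Three washes remove roughly a tenth of total soil carbon. You can pick up stray organoids, but you can't spin down dissolved carbon, so run the pilot without washing. Confirm that the reagent powder contains no carbon or nitrogen, aspirate the liquid, and dry the pellet at about 50 °C. Multiply its carbon concentration by its mass, salt included in both, and divide by the starting dry soil mass. Choose your number of cores from the scatter in those values.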